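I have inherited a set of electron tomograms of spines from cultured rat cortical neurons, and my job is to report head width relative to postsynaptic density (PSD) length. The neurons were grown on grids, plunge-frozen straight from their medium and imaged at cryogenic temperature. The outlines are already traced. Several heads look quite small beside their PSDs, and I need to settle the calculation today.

Could those heads have shrunk? I would worry about that in aldehyde-immersed, conventionally dehydrated slices, where heads can contract while PSDs hold their size. Evidence for that varies, so I would check each structure against frozen tissue.

These cells, however, were frozen directly and imaged still hydrated. They never met fixative or solvent, so I have no such loss to undo. I will verify the pixel size and outlines, divide each measured head width by its measured PSD length, and report the ratios, small heads included.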